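A plate of minimal agar can stay bare for a week when you select Bacillus mutants that bypass their lost route for assimilating ammonium. Yet add about five times the ammonium and colonies appear. The recipe suits the efficient native pathway, and probably starves its substitute.

Biochemists meet something similar when they measure one proteasome subunit's contribution by inhibiting it. A dose just sufficient for a sensitive form of this protein-degrading complex leaves another form partly active, possibly because a neighbouring subunit alters the site. The contribution reads low. Both settings serve the easy responder and shortchange the difficult one.

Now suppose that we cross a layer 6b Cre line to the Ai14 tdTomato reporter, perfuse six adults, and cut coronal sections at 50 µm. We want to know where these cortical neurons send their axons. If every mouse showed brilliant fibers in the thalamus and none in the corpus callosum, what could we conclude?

We would be letting the easiest target vouch for a harder one. But an input that suffices for a strong responder can leave a weak one at background. Our reporter is the standard recipe, the thalamic bundle is the efficient pathway, and scattered callosal axons are the substitute, probably too faint to see. We would wrongly declare that these cells never cross, and six mice would merely repeat the error.

In layer 6b, Ai14 can show the thalamic pathway and miss the callosal one entirely. So conclude only that no callosal axons were detected, and that a projection isn't excluded. Unlike the agar, this needs more than extra strength, because the cross labels both hemispheres and hides incoming branches among local ones. Inject a strong Cre-dependent GFP virus on one side, include large injections, wait three to four weeks, and search the opposite cortex as well as the callosum.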